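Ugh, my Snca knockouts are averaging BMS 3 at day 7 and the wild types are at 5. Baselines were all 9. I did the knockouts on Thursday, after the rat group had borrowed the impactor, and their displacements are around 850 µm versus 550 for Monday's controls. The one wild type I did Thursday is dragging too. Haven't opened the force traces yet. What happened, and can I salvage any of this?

Most likely the impactor was left on different settings and Thursday's mice were hit harder. An extra 300 µm could easily cost two BMS points, and your dragging wild type points to the day rather than the genotype.

Open both days' traces and compare set force, actual peak force and curve shape, then check the rig before anyone adjusts it. These are the possibilities, likeliest first:

1. The force or dwell setting was changed. Thursday's files will show a higher peak or a hold at the top. Reload your mouse settings and check them before every session.
2. The spine moved because the clamps were swapped or loosened. Expect the usual peak force with a longer, uneven rise. Refit the mouse forceps and check that the vertebrae stay put under gentle pressure.
3. The sensor or tip was disturbed. A sensor that reads low can give a normal recorded force while driving too deep. Check the calibration, and confirm that the mouse tip is fitted and tight.

If all that looks normal, compare your anaesthesia and laminectomy notes, and test the rig on a couple of cadavers to see whether you get about 550 µm again.

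You can't salvage the genotype comparison, because genotype and injury severity are almost completely confounded. Adjusting for displacement won't work without overlap between groups, and one wild type is too few to bridge them. Monday's mice remain a useful reference cohort, and Thursday's can provide pilot tissue and staining practice. If the cause was simply a higher force and your protocol allows it, wild types injured at that setting would give you an exploratory comparison, but I'd put those animals towards a clean repeat.

Next time, interleave genotypes within each day, operate blind, and set force and displacement exclusion limits beforehand. If the knockouts still lag after matched impacts, they may have weak dopamine drive rather than more damage, so count spared axons and score both genotypes before and 15 minutes after a D1/D5 agonist. Meanwhile, watch Thursday's bladders, weights and skin closely, and tell the vet if the injuries exceeded your approved severity.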